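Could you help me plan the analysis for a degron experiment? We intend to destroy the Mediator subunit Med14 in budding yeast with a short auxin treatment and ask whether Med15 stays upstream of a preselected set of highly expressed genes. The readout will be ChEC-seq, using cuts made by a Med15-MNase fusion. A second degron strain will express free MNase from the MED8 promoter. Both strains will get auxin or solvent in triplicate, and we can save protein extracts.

The standard analysis divides the fusion by free MNase from the same treatment, and its weakness is that the treatment could move the control. Deleting Med16 does this in budding yeast: MED8-promoter free MNase gives more signal, so the quotient understates binding unless the fusion rises equally. A shift after rapid depletion isn't established, but one here could make retained Med15 look displaced.

First convert your libraries to counts per million. Compare free MNase with and without auxin in the upstream windows of your chosen genes, since whole-library totals will match by construction. Run the extracts on a western to compare Med15-MNase levels as well. If the control stays within replicate variation and the fusion is steady, use the standard division and you are done.

If the control alone changes, keep that calculation and try an internal comparison next to it:

1. Average replicates that are consistent with one another.
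2. Define U as each gene's summed signal in the 500 bp upstream of its transcription start, and T as the sum in the 500 bp centered on its transcription end.
3. Work out log2(U/T) for Med15-MNase and for free MNase separately, under each treatment.
4. Test auxin against solvent across your gene set with a Wilcoxon rank-sum test.

Use this only if Med15 avoids gene ends and depletion doesn't selectively change how accessible they are. The free enzyme should give low, comparable values under both treatments, and the solvent-treated fusion should stand clearly above them. For erratic ratios caused by low T, try requiring a minimum count. Where T overlaps an adjacent gene's bound upstream region, try leaving that gene out.

Treat U/T as a second opinion of no proven superiority, and look at your tracks for losses it misses. Report the changes on which the two calculations concur. If they diverge, U/T is unsuitable, or auxin alters the fusion's abundance, measure those sites by chromatin immunoprecipitation.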